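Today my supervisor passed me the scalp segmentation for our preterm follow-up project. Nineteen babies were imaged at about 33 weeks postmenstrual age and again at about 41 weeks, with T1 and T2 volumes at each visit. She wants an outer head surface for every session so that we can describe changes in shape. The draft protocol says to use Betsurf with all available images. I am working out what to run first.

The phrase "all available images" needs changing. With neonatal heads, adding T2 can push Betsurf's mean error towards double and its 95th percentile to well over double. Could I keep T2 for the later visit, when the babies are bigger? I should not assume so, because the penalty persists at term. Local fitting errors at either visit could pass for changes in shape.

My first run will therefore be a plain T1 threshold. I will score each cutoff by w0 × w1 × (m0 − m1)², using the proportions w and average intensities m of the darker and brighter voxels, and keep the highest. Filling along all three planes and retaining a one-voxel shell gives the surface. Betsurf without T2 comes second. It should be about as good on average, but its worst patches can be far worse.

These expectations may not transfer to our scanner. I will trace heads from both visits, calculate nearest-boundary distances in each direction, and let the 95th percentile and maximum break any near tie in means.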